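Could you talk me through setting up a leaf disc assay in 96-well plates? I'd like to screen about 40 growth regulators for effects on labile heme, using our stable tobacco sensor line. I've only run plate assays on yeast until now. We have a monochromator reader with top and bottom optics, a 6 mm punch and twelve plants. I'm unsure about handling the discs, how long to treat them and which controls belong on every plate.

I'd float one disc per well, read from the top and start with 6 and 24 hour treatments. First run a controls-only plate to check that both sensor channels are at least three times wild-type background.

1. Punch young, fully expanded leaves of matching position, avoiding major veins. Cut against a rubber mat and move discs with a soft brush.
2. Float them lower surface up in black plates on 200 µL of 5 mM MES, pH 5.7. Rest them overnight, lidded, so the wound response subsides. Fill the outer wells with buffer alone to limit evaporation.
3. Replace the buffer with treatments, starting at 10 µM with DMSO matched at 0.1% or less. Use four discs per compound, each from a different plant.
4. On every plate, include eight solvent mocks from those same plants and four wild-type discs for background. Add four discs with 0.5 mM gabaculine or 1 mM succinylacetone to lower heme and four with 0.5 mM ALA to raise it. That leaves room for ten compounds, so the screen takes four plates.
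5. Incubate at 22 to 25 °C in darkness, since ALA makes tissue light sensitive. Extend to 48 hours if the inhibitor acts slowly in the pilot.
6. Read before dosing and at each time point, using excitation/emission near 480/515 nm for EGFP and 588/630 nm for mKATE2, assuming an HS1-type sensor. Optimise focal height, fix the gains and average several positions per well.
7. Subtract background from each channel, then normalise each disc's green/red ratio to its starting value and its plant's mocks. A lower ratio means more labile heme.

If you used hemin as a control in yeast, it may not shift the ratio in leaf discs, probably because uptake is poor. Results vary between labs, so test it beside ALA in the pilot before relying on it, using pH 7.5 to keep it dissolved.

Run the screen three times, using four different plants each time. If the controls barely move, try gentle vacuum infiltration. Infiltrated discs tend to sink, so use clear-bottomed plates and bottom optics for those.

Confirm hits with a dose series and microscopy, and test them on wild-type discs to catch fluorescence unrelated to the sensor.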